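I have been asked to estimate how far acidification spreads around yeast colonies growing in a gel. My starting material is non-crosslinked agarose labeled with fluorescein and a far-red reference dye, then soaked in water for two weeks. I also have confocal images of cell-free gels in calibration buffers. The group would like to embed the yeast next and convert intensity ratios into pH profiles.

My distances depend on the calibration holding everywhere, which requires both dyes to stay put. Two weeks in water does not assure that. A large share could remain unbound and diffuse, changing the ratio in ways I would mistake for pH. It could also affect the yeast. Testing the bath would miss slow release.

I must therefore purify before adding cells. Working away from light, I will dissolve each 150 mg of polymer, by dry mass, in 20 mL DMSO, add acetone until precipitation ends and soak the filtered solid overnight in 200 mL acetone. After water and acetone rinses, it needs two days to dry.

Then I will recast it and photobleach several 10 µm spots in each channel, watching for 500 seconds and once for 1–2 hours. Intensity regained at the plateau, divided by intensity bleached away, gives my mobile fraction. Support for this cleanup is thin, so I will run the original material as a positive control. Once neither dye recovers detectably, I can recalibrate and start the colonies.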